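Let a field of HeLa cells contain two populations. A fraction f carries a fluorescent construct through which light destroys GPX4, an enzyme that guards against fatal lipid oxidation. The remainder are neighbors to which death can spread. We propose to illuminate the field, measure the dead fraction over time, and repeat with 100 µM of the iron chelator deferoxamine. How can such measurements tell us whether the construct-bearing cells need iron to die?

Most people would compare total death with and without deferoxamine. But that total is

D(t) = fT(t) + (1 − f)N(t),

where T and N are the dead fractions of triggered cells and neighbors. At fixed f, treatment changes it by

ΔD = fΔT + (1 − f)ΔN.

A fall in D can thus come entirely from neighbors. To obtain T, classify cells before illumination destroys their tag, then follow each class separately.

Next, ΔT = 0 can mean either that iron is unnecessary or that this chelator is inadequate. In light-triggered HeLa cultures, 100 µM deferoxamine lowers N without lowering T, whereas membrane-permeable 2,2′-bipyridyl at 100 µM blocks both deaths. One negative chelator result therefore cannot decide the question.

Agreement between laboratories is incomplete, so measure T and N yourself under vehicle and each chelator, with equal DMSO and dark controls. Compare the areas under each population's curves. If deferoxamine lowers T, retain it. If only bipyridyl does, confirm continued GPX4 degradation, corroborate with the lipid antioxidant ferrostatin-1 at 3–5 µM because bipyridyl also binds other metals, and base the iron test on bipyridyl.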